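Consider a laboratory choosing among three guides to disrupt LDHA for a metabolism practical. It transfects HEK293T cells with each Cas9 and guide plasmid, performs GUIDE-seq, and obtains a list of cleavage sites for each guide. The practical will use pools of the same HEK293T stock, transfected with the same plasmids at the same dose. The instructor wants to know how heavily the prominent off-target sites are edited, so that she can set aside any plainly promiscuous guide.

A cell-line hit list can mislead when it is used to claim specificity in primary cells given ribonucleoprotein, because different sites may be susceptible there. Such a claim requires sequencing both predicted and experimental candidates in the primary cells. Here, discovery and use share the same cells, delivery and dose, and the question concerns prominent sites. The ordinary procedure is therefore appropriate. Amplify the GUIDE-seq hits from edited and control pools, measure indels, and choose an efficient guide with little editing at those sites. As always, rare breaks may go undetected.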